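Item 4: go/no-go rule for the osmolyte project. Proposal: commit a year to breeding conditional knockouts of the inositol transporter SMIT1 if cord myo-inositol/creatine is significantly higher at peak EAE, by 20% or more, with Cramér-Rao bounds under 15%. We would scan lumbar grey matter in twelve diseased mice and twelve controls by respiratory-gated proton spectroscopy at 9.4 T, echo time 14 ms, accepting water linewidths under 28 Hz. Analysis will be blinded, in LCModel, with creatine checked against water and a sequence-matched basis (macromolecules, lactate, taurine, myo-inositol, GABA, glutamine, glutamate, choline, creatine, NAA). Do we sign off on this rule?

Twelve mice per group, respiratory gating and blinded fitting make a reasonable basis for detecting a 20% change. Creatine could fall in inflamed cord and inflate the ratio, but the water comparison should expose a large shift, allowing for some oedema. Macromolecules matter at an echo time of 14 ms, and they are modelled. What remains is whether the signal labelled myo-inositol really belongs to it.

Its strongest resonances lie around 3.5 to 3.6 ppm. Glycine has a singlet at about 3.55 ppm, and I don't see glycine in the basis. That omission is often tolerable in forebrain, but lumbar grey matter is rich in glycinergic neurons and contains much more of it. At 9.4 T, a 28 Hz line is about 0.07 ppm wide, so the two would overlap heavily in spectra that pass the quality threshold. LCModel would probably assign much of the glycine to myo-inositol. The Cramér-Rao bounds would offer no warning, because they assume the model is correct, and omitting an overlapping component can actually tighten them.

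Would that cancel between groups? Constant glycine would dilute a real percentage increase, possibly pushing it below the threshold. Glycine could also change with the neuronal injury and inflammation of peak EAE, either concealing an inositol rise or contributing to an apparent one. I can't predict the direction, and blinding does nothing about it.

Adding glycine to the basis is necessary, but at these linewidths the two estimates may still trade off against each other. A chemical measurement would separate them, and the animals will already be available, so its cost is small beside a year of breeding.

I would not sign the rule as written. I would include glycine in the fit and require confirmation by a chromatographic assay of myo-inositol and total creatine in lumbar grey matter collected straight after scanning. If that assay shows a significant rise of at least 20%, breeding goes ahead. If the rise appears only in the spectra, it does not.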